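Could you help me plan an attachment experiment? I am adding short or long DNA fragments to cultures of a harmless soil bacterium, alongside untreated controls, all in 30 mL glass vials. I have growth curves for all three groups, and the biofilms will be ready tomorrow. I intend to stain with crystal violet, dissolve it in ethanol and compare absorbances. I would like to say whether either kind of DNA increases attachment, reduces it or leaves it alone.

Plan on two extractions from every vial, first with ethanol and then with acetic acid. Added DNA can produce a layer that grips the stain more tightly. Such a layer may bind more dye than the control yet give up the same amount to ethanol, leaving you with a very reproducible false negative.

1. Set up cell-free vials containing plain medium or medium with each DNA preparation. Incubate and process them like the cultures to obtain blanks.
2. Give all vials three water washes, two minutes in 0.05% crystal violet, and another three washes.
3. Add 5 mL of ethanol, checking that it reaches the entire stained band during gentle shaking. Measure absorbance at 570 nm after an hour.
4. Pour off the remainder and save the vials. Hold them against a white card to see whether one group is more purple.
5. Put 5 mL of 10% (v/v) acetic acid into every one, even those that look spotless. Allow another hour, then measure at 570 nm with acetic acid as the reference. This is the essential step, because it captures dye your first reading missed. Should color survive, keep extracting all groups until the signal is close to the blank.
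6. Calibrate the dye separately in the two solvents, as their raw absorbances are not interchangeable. For each extract, mass is blank-corrected absorbance × dilution factor × volume, divided by the calibration slope.
7. Add the masses for each vial, and calculate recovery as ethanol mass over total mass. Present group comparisons for both fractions and the total.

The acid may simply confirm your first answer. You can rely on ethanol alone if recovery proves almost complete or the same in all three groups. To say that DNA leaves staining alone, you need a confidence interval for the difference in totals that excludes any effect you would care about. Finally, DNA and other matrix components take up crystal violet, so count cells independently before claiming that more have attached.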